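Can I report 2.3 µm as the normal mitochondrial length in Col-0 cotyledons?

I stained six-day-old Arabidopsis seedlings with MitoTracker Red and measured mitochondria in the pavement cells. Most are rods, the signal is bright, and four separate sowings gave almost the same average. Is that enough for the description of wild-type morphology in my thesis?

Not yet. MitoTracker Red can make Arabidopsis mitochondria look larger and longer than protein markers do, and all four sowings would share that shift. Measure unstained plants stably expressing matrix-targeted GFP, matching cell layer and light history. Take each seedling's median length, average those medians, and confirm with an outer membrane reporter. The evidence is too thin to predict your error, so check it by comparing stained and mock-stained reporter seedlings in the GFP channel. Meanwhile, call 2.3 µm the length of stained mitochondria, which may overestimate native length.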